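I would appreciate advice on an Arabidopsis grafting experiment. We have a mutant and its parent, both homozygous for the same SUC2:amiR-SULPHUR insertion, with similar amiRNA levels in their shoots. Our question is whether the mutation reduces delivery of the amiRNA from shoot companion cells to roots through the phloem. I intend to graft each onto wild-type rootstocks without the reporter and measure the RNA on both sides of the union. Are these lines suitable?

Yes, use the lines you have. SUC2 becomes misleading when its vein halos are treated as a measure of local spread through a leaf. Phloem delivery can then disguise defective secondary plasmodesmata, and an epidermal ATML1 source is the better test. Your question concerns phloem delivery itself, so a companion-cell source puts the RNA exactly where you need it.

Graft seedlings of the same age, and grow the mutant and parental combinations side by side. Include grafts with no reporter in either partner to establish assay background. Exclude plants with failed unions or adventitious roots from the scion, because those roots carry the transgene and could contaminate your samples.

Harvest scions and rootstocks separately at the same interval after grafting, avoiding the junction. Quantify the amiRNA with the same normalisation throughout, then divide the rootstock value by the scion value for each independent replicate. A consistently lower ratio with mutant scions supports reduced long-distance delivery. If the ratios are similar, report that you detected no defect in shoot-to-root transport.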